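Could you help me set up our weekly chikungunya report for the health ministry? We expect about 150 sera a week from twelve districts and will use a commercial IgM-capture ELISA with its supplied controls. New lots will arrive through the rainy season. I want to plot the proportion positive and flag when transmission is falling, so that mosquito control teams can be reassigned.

First make sure a bad shipment cannot create your decline. In at least one kit, weak detection antibody makes positives vanish while the controls, which signal without it, still pass.

Run an independently confirmed chikungunya IgM serum on each plate. When it fails to read positive, list the negatives as pending and repeat them with another lot or assay. Also require each incoming lot to detect several weak-to-strong known positives, since one serum can succeed while most are missed.

Flag a decline only from weeks that cleared both checks and the kit's own.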